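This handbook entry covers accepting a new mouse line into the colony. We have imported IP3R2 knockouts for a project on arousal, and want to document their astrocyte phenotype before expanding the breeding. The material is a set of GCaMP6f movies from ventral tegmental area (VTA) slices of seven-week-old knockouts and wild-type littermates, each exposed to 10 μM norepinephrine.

Norepinephrine brightens these cells by releasing stored calcium, and in the VTA some release can survive IP3R2 deletion.

1. Confirm that our wild-type somata respond. Nearly all can, but labs disagree for unknown reasons, and even 40 μM may do nothing obvious.
2. Compare maximum ΔF/F0, area and shape against a pre-drug baseline. Most knockout somata may still respond, so counts can hide the phenotype.
3. Look for sustained knockout rises about a third as high as the wild-type oscillations. Evidence for this pattern is thin, so verify it in our traces.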